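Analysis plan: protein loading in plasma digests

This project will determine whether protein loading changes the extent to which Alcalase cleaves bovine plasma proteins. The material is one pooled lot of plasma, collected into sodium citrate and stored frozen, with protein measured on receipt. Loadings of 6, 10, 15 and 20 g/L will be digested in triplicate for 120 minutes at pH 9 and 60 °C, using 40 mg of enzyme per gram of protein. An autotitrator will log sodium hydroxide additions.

Preparation. The primary series will use dialysed plasma. Simple dilution would vary salts and anticoagulant together with protein, and even 6 g/L could not serve as a baseline, because small solutes may suppress hydrolysis there by roughly a third. After reserving an untreated portion, we will dialyse the lot at 4 °C through a 14 kDa membrane, renewing the distilled water until its conductivity holds near 1 µS/cm. Protein will then be reassayed to set all dilutions and doses. Untreated controls will run at 6 and 20 g/L.

Outcome. Degree of hydrolysis (%) will equal 100 × base volume (mL) × normality, divided by the product of protein mass (g), 0.992 and 8.3 meq/g.

Interpretation. We will compare the preparations in both level and slope, since a flat response can still be uniformly suppressed. Only a slope that persists after dialysis will be attributed to loading. Evidence for the expected gap is narrow, so we will estimate it for this lot and verify it by assaying free amino groups. No individual solute will be held responsible without adding it back to dialysed plasma.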